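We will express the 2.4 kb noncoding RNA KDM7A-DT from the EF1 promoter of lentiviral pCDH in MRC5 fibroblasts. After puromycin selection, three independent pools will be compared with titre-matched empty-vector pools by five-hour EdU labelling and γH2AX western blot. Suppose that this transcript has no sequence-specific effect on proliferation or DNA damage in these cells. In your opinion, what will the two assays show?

Lentiviral pCDH integrates and drives steady transcription from EF1, while puromycin removes untransduced cells. EdU marks cells that replicate DNA during the pulse, and γH2AX reports damage signalling. Transduction and selection can stress fibroblasts, but titre-matched controls share both, and pooling averages out insertion-site effects. Could making an extra 2.4 kb of RNA be a burden in itself? That is unlikely, because a few integrated cassettes add very little to total cellular transcription.

I therefore expect KDM7A-DT and empty-vector pools to show similar EdU-positive fractions and similar, low γH2AX levels. Any differences should fall within the ordinary scatter among the three independent pools.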